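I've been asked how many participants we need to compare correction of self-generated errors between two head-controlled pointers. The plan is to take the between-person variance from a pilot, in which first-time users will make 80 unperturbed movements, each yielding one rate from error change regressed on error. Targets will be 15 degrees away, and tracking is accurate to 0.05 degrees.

Tracker noise is the obvious worry, but that accuracy is ample for movements this large. What bothers me is one number spanning both learning and settled use. An unwanted component can rule a total, as when a thick surface ring of biofilm hides a response on the well's bottom once all the stain is dissolved together.

My ring would be the big, same-signed opening errors. With hand movements they lower the rate according to the initial guess, so I suspect I'd be sizing the study on variation in guesses.

I'll take the variance from steady-state rates. For each person, I'll grow a window backward from the last ten trials, keep the one whose robust mean error has the narrowest 95% confidence interval, and check that it's flat near zero. I'll regress robustly within it, compare with the full-series rates to test my suspicion, and only then calculate the sample size.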